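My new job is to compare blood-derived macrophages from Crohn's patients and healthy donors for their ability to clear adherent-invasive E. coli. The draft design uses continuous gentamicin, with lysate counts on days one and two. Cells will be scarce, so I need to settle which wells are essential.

I need to count bacteria that get out. In THP-1 cultures, some isolates escape alive while bulk viability looks fine, and gentamicin hides them. Whether primary cells behave likewise is an open question.

I'll wash, leave antibiotic off for two hours, then plate medium and lysate from the same well. For each isolate, timed colony counts of macrophage-free medium will reveal growth that optical density would miss. If it multiplies, I'll shorten the interval.

I'm reserving those wells for both donor groups, and won't call a decline clearance where the medium's share is high.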